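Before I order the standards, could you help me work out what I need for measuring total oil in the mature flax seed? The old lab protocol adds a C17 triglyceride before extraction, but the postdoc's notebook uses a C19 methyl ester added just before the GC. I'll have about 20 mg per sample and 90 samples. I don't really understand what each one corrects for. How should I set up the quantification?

Use the C17 triglyceride (triheptadecanoin) as your quantitative standard. Added at the start, it goes through the same steps as the seed oil, correcting for handling losses, injection volume and, largely, incomplete methylation. The C19 methyl ester added at the end corrects only for final volume and injection. It's optional, but useful for checking C17 recovery.

Order 250 mg of triheptadecanoin, which covers 90 samples plus repeats, and a FAME mix containing 18:3 to identify peaks and check detector response. I'd skip the separate extraction and methylate directly:

1. Dry and crush the seed, then weigh about 20 mg accurately into glass tubes with PTFE-lined caps. Crush thoroughly, because neither standard corrects for oil trapped in tissue. That's only three or four seeds, so subsample a larger, freshly ground pool if you can.
2. Add 1 mg of C17 as 200 µL of a 5 mg/mL stock in toluene. You expect about 8 mg of oil, so this gives a comparable peak.
3. Add 2 mL of 5% sulfuric acid in methanol, another 300 µL of toluene and about 0.01% BHT to protect the linolenate. Cap tightly and heat at 85 °C for two hours.
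4. Cool, add 1.5 mL of 0.9% NaCl and 2 mL of hexane, then vortex and spin.
5. Dilute the upper layer about fivefold, adding C19 here if wanted, and run it by GC-FID on a wax column.
6. Divide the summed fatty acid peak areas, excluding standards and BHT, by the C17 area, and multiply by the milligrams of C17 added. This gives milligrams of oil as triglyceride equivalents. Divide by dry seed mass and multiply by 100, expecting roughly 35 to 45%.

Try a few spare samples first, including one without standard to check for native C17. Then include a blank and the same reference seed in every batch. Make one C17 stock for the whole set and keep it tightly sealed, since evaporation will make your oil values read low.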